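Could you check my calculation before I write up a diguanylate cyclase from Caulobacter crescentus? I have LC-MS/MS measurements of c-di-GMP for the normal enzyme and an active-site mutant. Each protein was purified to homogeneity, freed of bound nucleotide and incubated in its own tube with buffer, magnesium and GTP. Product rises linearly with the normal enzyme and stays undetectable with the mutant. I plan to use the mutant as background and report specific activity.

Keep the mutant as background, and divide the rate of product formation by enzyme mass. An empty-vector baseline matters in cells, where a cyclase deletion strain can retain c-di-GMP from overlooked sources, including pseudogenes, and dead enzyme can push that pool below detection. Evidence for this is limited and mixed, so compare mutant with empty vector if you move into cells. Your tubes contain separately purified proteins in buffer, leaving no cellular pool to suppress. Report the rate as planned, along with the detection limit for the mutant reaction.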